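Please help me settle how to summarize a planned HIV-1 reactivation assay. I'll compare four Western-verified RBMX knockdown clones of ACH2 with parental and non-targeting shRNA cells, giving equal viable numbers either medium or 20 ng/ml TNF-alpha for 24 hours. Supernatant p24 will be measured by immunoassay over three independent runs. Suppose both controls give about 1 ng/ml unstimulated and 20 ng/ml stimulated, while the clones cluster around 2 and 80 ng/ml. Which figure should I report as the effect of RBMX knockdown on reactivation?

After TNF-alpha, the clones release four times as much p24 as the controls, 80 versus 20 ng/ml. They also start twice as high, so could the difference just be carried-over baseline release? That contributes only 1 ng/ml to a gap of 60. Subtracting each baseline gives 78 versus 19 ng/ml, which is still about fourfold.

Dividing by baseline gives 40-fold versus 20-fold induction, a twofold difference. That describes relative responsiveness to TNF-alpha, but basal p24 in ACH2 itself reflects spontaneous viral expression, so dividing it out removes part of the effect you want to measure. Agreement among four clones and between both controls makes a single odd clone or an effect of shRNA delivery unlikely.

Calculate ratios against the non-targeting control within each run, summarize them on a log scale, and show each clone. Report that RBMX knockdown increased TNF-alpha-stimulated p24 release about fourfold, alongside a twofold increase in basal release.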